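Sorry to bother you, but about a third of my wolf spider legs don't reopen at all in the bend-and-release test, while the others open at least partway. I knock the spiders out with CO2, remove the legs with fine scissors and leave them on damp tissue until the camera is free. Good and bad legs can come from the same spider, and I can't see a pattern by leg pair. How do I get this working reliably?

My best bet is that the legs are losing fluid through the cut or drying while they wait. Spiders extend the femur-patella and tibia-metatarsus joints mainly by haemolymph pressure, so a severed leg has only weak elastic recoil and whatever fluid remains. Remove each leg only when the camera is ready, take it at the natural coxa-trochanter break point and seal it immediately with petroleum jelly. If one must wait, keep it in a closed box above damp tissue, since contact can wick fluid out.

Next most likely is crushing by the scissors or overbending, so use a fresh blade and bend to a fixed angle for two seconds. A wet leg can also stick to the surface or fail to lift its own weight, so mount it by the femur, swinging horizontally in free air.

To tell these apart, test four legs from one spider immediately and four after your usual wait, sealing two in each group, and repeat with two more spiders. Failures in unsealed legs suggest leakage, failures after waiting despite sealing suggest drying or stiffening, and scattered failures suggest handling.

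If it stays erratic, test attached legs on an anaesthetised spider, or supply saline at constant pressure through a fine cannula. Keep recording the zeros, as little recoil without pressure may be a real result.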